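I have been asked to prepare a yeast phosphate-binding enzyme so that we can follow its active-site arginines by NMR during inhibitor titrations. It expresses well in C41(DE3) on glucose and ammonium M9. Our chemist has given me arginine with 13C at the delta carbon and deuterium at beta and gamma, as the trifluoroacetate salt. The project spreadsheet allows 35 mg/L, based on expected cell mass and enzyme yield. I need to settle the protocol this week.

The peaks I will see come from whatever share of the enzyme's arginine was taken from the medium. The rest is made by the cells from unlabeled nutrients and contributes almost nothing. Our spreadsheet trusts feedback inhibition to make that second share negligible, and I can't count on that. In E. coli that makes its own arginine, labeling is sigmoidal in dose: poor up to roughly 40 mg/L, and above 85% at around 80–120 mg/L. At 35 mg/L I would probably spend a custom compound on a weak spectrum.

So I will budget for 100 mg/L and shrink the flask if stocks run short. The evidence for that number is narrow, reports from other groups disagree, and C41(DE3) could have its own threshold. I need a pilot.

1. I will bind the salt to a cation exchanger and elute free arginine with dilute ammonia. All my doses refer to that form. A hydrochloride would need 1.2 times the mass.
2. I will grow small cultures to an OD600 near 0.6 and give them 40, 60, 80, 120 or 160 mg/L. Induction follows 30 minutes later and lasts three hours at 37 °C.
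3. I will collect 1H–13C HSQC spectra of each purified sample and a concentrated unlabeled reference.
4. I will calculate s, the average sample-to-reference height ratio for natural-abundance methyls, and R, the same ratio for each arginine Cδ–Hδ peak. These lie near 43.5 and 3.1 ppm, with my deuterated version about 0.2 ppm lower in carbon.
5. I will average 0.011 × R/s, leaving out reference peaks near the noise. Deuterium sharpens the lines, so this may overstate incorporation.
6. I will fit a sigmoid and run the real preparation at the lowest dose on its plateau.

Spermidine or ornithine might stretch the label, but that idea is too tentative to justify an untested lower dose.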